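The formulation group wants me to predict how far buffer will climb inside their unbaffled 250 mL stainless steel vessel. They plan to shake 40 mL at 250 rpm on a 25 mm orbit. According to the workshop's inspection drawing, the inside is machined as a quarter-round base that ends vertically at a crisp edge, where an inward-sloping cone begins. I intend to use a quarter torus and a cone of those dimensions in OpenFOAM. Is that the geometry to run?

I remember this construction causing trouble when it stands in for smooth glass. In OpenFOAM, for a 250 mL flask with 40 mL of water shaken this way, the invented kink gives a false shoulder and heights up to about 15 mm too low.

Here, though, the inspection drawing puts that edge in the steel itself. My model adds no corner that the buffer won't actually meet, and blending it away would describe a different vessel. I'll keep the quarter torus and cone, sharp junction included, and run the case.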